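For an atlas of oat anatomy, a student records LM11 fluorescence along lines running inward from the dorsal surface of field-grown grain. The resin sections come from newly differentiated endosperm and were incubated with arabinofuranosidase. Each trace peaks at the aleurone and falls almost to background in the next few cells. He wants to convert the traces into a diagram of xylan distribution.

The only pretreatment removed arabinose, leaving esters in place. Fluorescence requires both xylan and access to its backbone, so a trough can mean that either is missing. Separating these possibilities requires improving access. NaOH does this in oat's three to four subaleurone layers, probably by removing acetyl groups, and they then label strongly.

It follows that he should swell neighboring sections in 2 M urea for 30 minutes, wash, and apply NaOH, piloting from 0.1 M for 30–60 minutes at room temperature. Neutralized, labeled and traced at unchanged settings, these sections should supply the diagram.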